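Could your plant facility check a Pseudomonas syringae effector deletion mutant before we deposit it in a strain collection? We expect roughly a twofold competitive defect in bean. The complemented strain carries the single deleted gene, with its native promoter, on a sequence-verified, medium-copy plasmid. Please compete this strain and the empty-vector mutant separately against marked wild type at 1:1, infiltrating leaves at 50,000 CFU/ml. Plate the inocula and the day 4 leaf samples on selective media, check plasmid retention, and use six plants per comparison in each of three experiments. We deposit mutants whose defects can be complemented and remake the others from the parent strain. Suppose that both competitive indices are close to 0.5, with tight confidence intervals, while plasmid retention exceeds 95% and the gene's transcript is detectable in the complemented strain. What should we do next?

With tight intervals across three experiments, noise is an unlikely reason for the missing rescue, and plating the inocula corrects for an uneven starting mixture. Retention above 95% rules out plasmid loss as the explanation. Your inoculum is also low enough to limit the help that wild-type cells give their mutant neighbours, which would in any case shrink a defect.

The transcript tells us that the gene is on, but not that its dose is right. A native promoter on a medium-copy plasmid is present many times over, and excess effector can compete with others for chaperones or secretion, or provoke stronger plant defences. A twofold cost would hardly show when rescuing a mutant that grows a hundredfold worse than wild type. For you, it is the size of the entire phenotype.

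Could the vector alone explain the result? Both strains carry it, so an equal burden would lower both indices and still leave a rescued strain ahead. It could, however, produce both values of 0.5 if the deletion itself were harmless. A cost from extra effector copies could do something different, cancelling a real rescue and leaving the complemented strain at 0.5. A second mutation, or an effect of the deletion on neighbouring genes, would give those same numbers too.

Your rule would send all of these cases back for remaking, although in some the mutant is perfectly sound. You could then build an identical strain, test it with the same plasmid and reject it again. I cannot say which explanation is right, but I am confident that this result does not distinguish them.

There is also a possibility that your numbers could not suggest, and which came to light only through experiments with these bean assays. Plasmid rescue of a mild effector defect can appear much later than the defect itself. It may be absent at day 4, incomplete at a week and apparently full by two weeks. The cause is unknown and the pattern is established for very few genes, but it makes day 4 too early to declare failure.

Keep the mutant and the present plasmid, and let us repeat both competitions with harvests on days 4, 7 and 14, naming day 14 beforehand as the deciding one. We would check retention at each harvest. To settle the vector question, we would also compete wild type carrying the empty vector against the marked wild type.

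Deposit if the complemented index rises clearly above the mutant's and approaches 1, while the mutant retains a defect that the vector cannot explain. If both remain low at day 14, effector dose and a fault in the chromosome will then deserve investigation.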